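Why would a shortened enzyme be dead when mixed with its purified partner, yet active when the two are made in the same cell? Probably the partner has to be there early to prevent aggregation. The full-length enzyme works either way, so the control gives no warning, and a dispensable region looks essential. I mention it because a protein can fail for want of support that its control does without, and your project invites that mistake.

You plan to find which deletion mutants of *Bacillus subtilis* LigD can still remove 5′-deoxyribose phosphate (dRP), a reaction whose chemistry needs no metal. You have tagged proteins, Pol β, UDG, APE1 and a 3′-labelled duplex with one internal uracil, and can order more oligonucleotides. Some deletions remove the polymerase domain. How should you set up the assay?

You are lifting one step out of a repair sequence. Earlier steps often supply contacts that hold the participants in position, so the isolated step can look feeble. Here the support is the upstream DNA end, which UDG and APE1 leave one nucleotide short. Pol β, like the full-length control, copes. LigD releases dRP detectably only once that gap is filled, probably because the end must abut the downstream duplex. Without nucleotide, even intact LigD would look dead.

Manganese and the templated nucleotide would rescue intact LigD, but mutants lacking the polymerase need the filling done for them. Anneal two adjacent strands that pair with every template base, giving the downstream one a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone turns this into a dangling dRP. Incubate about 1 nM radiolabelled DNA with 60 nM protein for 30 minutes at 30°C, without nucleotides, and compare each deletion with intact LigD on this nick.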